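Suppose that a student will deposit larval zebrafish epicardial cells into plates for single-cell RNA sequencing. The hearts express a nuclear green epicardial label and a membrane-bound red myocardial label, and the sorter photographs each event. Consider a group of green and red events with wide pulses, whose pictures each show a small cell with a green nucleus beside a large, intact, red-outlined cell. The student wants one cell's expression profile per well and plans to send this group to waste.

**1. When does rejecting two-colour events bias an epicardial sample?**

It does so when the events are individual epicardial cells. In larval zebrafish with a membrane-bound myocardial reporter, some ventricular epicardial cells show a little of the muscle colour, for reasons still unresolved. Rejecting them removes part of the ventricular population and probably leaves too large a share of outflow tract. Imaging intact hearts before gating reveals whether such cells are present, and where.

**2. Does that reasoning apply to this group?**

It does not, because each picture shows two cell bodies, one of them a whole cardiomyocyte. The wide pulses agree with that reading. A well receiving such a pair would yield a mixed transcriptome, whatever explains the faint colour on individual epicardial cells.

**3. What should the student do?**

Any faintly red single cells are a separate matter, to be decided from their location in intact hearts and the region of interest. The photographed pairs are true doublets, so the student should send them to waste as planned.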